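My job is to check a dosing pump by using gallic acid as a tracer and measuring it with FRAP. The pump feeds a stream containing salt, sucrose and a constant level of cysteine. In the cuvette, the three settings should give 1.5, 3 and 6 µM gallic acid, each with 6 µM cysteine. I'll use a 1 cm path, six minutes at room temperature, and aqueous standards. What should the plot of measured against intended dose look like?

I'm varying one substance against a fixed background, and it's tempting to dismiss the background because it is constant and gives little signal. Yet anything that takes part in the analyte's detection reaction can add a response that appears only when both are present. Sampling the stream with the pump off would miss it.

My background includes a thiol, at four, two and one times the tracer concentration. I therefore expect all three points to lie above the line of agreement, with the lowest setting proportionally worst. A sound pump would seem to overdeliver, and I might adjust it into error.

The size is something I have to look up. Twofold thiol about doubles gallic acid's FRAP reading, and at this thiol concentration the excess is around 0.2–0.4 absorbance over a broad range of gallic acid. Switching to caffeic acid could bring a nearly fivefold error. Redox cycling is only a candidate explanation, and its simplest electron count tends to predict too little.

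To see the tracer alone, I'll add mercury(II) acetate before the reagent, enough for 15 µM final, or 2.5 times the cysteine. It is highly toxic, so it goes only into withdrawn samples, which become hazardous waste. Nobody should adjust the pump until I've verified an unchanged blank and shown that a hand-made, masked mixture reads within about 10% of its gallic acid standard.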